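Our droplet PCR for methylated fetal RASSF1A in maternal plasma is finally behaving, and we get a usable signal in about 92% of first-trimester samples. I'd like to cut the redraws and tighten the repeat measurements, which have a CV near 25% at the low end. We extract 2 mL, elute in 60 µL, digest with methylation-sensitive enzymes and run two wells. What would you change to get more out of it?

Get more of the plasma into the reaction. A 25% CV is what counting about 16 molecules gives, so you are probably limited by sampling. Check your low samples: if the CV is near one over the square root of the positive droplet count, only more molecules will help.

1. Use more of the eluate. If you load 5 µL per well, two wells read at most a sixth of it. Elute in 25 to 30 µL, keep the digest small and merge four to six wells. Quadrupling the count should halve the CV.
2. Extract 4 mL of plasma, which one 10 mL tube usually provides, to double the copies.
3. Minimize losses by digesting directly in the supermix if your enzymes allow it, and keep the amplicon near or below 100 bases, because fetal fragments are short.
4. If that falls short, add a second placentally methylated target, which gives more countable molecules but needs its own validation. Another amplicon a few hundred bases along the RASSF1A island may serve, since it would mostly sit on separate fragments, but check that it spans enough enzyme sites and adds little maternal background.

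Try the first two changes on pooled low-signal plasma. Keep an unmethylated digestion control and nonpregnant plasma in the comparison, since concentrated DNA can leave undigested maternal copies that look fetal. If the scatter stays well above the counting prediction, look at extraction recovery and digestion.

Collecting at ten weeks or later and banking a second tube should turn many remaining redraws into laboratory repeats.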